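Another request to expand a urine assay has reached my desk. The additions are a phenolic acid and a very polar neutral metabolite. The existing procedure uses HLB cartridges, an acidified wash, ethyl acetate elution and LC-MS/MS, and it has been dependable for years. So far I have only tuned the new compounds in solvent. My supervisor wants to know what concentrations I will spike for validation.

I can't name concentrations until I've compared sorbents. Our good record only covers the old compounds. Under these conditions HLB might lose roughly 90% of a phenolic acid. Plexa might rescue it and lose most of the neutral instead. Support for those expectations is slim, so I'll test both with the full panel.

For each, I need pooled urine blanks plus triplicates spiked before and after extraction, using labeled analogs for anything already present. The ratio of before to after areas gives me recovery. If it is low, I'll examine the load effluent and wash for escaped analyte, and a second, methanolic elution for analyte left behind.

Spiking more would leave real samples just as hard to measure, so I'll change sorbent or eluent. Should the newcomers need opposite conditions, the one requiring more sensitivity decides, and the other gets its own labeled standard.

Once the wash is tuned and low-level precision checked, I'll choose spikes from recovery times matrix factor, measuring the latter as post-extraction spike area over solvent area in dilute and concentrated urines.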